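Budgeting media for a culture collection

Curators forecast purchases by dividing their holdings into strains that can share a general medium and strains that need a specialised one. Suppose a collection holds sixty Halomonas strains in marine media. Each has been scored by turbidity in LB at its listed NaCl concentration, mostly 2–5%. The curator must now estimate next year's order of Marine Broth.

Budgeting for every negative inflates the order, because a strain's salt requirement often rises when LB replaces marine medium. Extra NaCl alone recovers roughly three quarters of low-salt failures.

Before counting, regrow the negatives in LB at 8% total NaCl (80 g per litre), falling back to 2%. Include original-medium controls, wait up to 14 days from frozen stock, and verify growth by another transfer. Then multiply the number of viable strains failing at listed, 8% and 2% NaCl by the annual volume per strain, adding an allowance for controls.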